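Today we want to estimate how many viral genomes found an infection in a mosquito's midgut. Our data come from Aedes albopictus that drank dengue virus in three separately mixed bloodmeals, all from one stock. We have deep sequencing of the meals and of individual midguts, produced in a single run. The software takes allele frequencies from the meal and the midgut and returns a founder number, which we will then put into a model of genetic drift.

Compare all twelve substitution types across the meals and midguts before you give that software anything. You are looking for a surplus of rare G>U calls in one or more meals.

Why does that matter for a founder number? The program treats each input variant as something a mosquito could have acquired. But blood may oxidize guanine, which then pairs with adenine during copying. You get convincing calls for variants that never existed, even if you never sonicated the sample. They are absent from the midgut, so the bottleneck looks too tight, and your model gets too much drift.

Here is how you check. Call each sample separately at matched depth and keep the rare calls. Use any plasmid or transcript controls to estimate background, but remember that they never met blood. Work in genome orientation so that G>U stays distinct from C>A. For every change from X to Y, count the variants, then divide the Y bases at consensus X sites by the total depth at those sites.

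Now line up meals, midguts and blood-free stock if you have it, and color the variants by type along the genome. Is rare G>U sprinkled throughout and enriched only in meals? Suspect damage. Is it high in every library? Look for something shared, like library preparation. Are the spectra comparable? Then skip the correction.

If a meal is affected, take your input from an unaffected meal or sequence the stock. As a last resort, drop G>U within the affected frequency range from meals and midguts equally, and flag those calls as uncertain. Don't just cut at 2%, because the real input variants may lie mostly below 1%.

Then recompute diversity with and without G,>U calls in every sample, raw-count metrics included. Per site, use one minus the sum of squared allele frequencies. See whether the meals agree better and the gap to the midguts remains, and only then fit your founder number. The evidence here is slim and the chemistry unconfirmed, so your own spectra must justify any filtering.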